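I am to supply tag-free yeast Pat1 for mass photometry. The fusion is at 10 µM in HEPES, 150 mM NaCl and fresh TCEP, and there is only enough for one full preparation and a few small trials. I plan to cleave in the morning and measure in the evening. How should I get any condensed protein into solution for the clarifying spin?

Disulfide cross-linking is the obvious fear, but fresh TCEP covers that. What bothers me is the stretch of hours when molecules are crowded together and free to move. A mixture doesn't stop just because my step has finished. I remember this from DNA work: when a copying reaction is cooled to digest spare primers, the polymerase, still active, extends paired primers into duplexes that the digesting enzyme cannot remove.

My droplets could likewise turn into something the cleanup can't handle, though probably by rearrangement, with no enzyme involved. The spin would then remove my scarce protein, and I would measure only the remnant.

The analogy can't choose an additive for me. It happens that Pat1 condenses below 1 µM and resists salt and glycerol, so neither those nor a fivefold dilution will serve. Arginine works, and a one-hour condensate takes less than a day-old one.

I'll spend the trials on pH-adjusted arginine at 0, 50, 100, 250, 500 and 750 mM, added within the hour, and pick the lowest dose giving nearly full recovery after spinning. If the protease tolerates it, I'll cleave the main batch in that dose. I'll dilute only just before acquisition, matching residual arginine in the blank and calibrants.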